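Can a process fail while its output looks healthy? Mammalian cells lacking the sorting factor AP-1 still clear cargo from the Golgi, with only a partial delay or none, because tubules carry it away, apparently unsorted. Disrupting the microtubules that support those tubules uncovers the defect.

Bacteria engineered to put phosphoserine at a stop codon can also deceive. Without the termination factor RF1, failed insertion adds an ordinary amino acid, so abundant protein may carry little phosphate. Both outputs get credited to a process that didn't supply them.

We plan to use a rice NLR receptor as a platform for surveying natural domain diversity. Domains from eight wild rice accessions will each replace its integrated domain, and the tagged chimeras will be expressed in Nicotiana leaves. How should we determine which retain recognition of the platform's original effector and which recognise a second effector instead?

A pull-down would have the same ambiguity, though the mechanisms differ.

| Output | Assumed source | Alternative | Better evidence |
|---|---|---|---|
| Golgi emptying | Sorting | Tubules | Carrier contents |
| Full-length protein | Phosphoserine insertion | Misreading | Phosphate content |
| Effector band | Swapped domain | Shared platform | Activation |

The original effector can co-immunoprecipitate through the platform even when it neither binds the purified replacement detectably nor elicits a response. All eight domains could then appear to retain recognition, erasing the diversity we want to find.

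Make a domain-deleted platform in the first round of cloning. Run it with the wild type and chimeras against both effectors, balancing effector levels on input blots. Any effector that it recovers cannot be assigned to a swapped domain by pull-down alone, so test the purified domains by gel filtration. Classify each chimera by which effector triggers cell death with the helper NLR, checking that death disappears when either effector or helper is omitted.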